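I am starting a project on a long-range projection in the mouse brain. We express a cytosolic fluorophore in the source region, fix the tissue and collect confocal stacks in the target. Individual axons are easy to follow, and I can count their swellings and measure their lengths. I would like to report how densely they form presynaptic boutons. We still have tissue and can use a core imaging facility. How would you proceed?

Plan around finding out how well your swellings correspond to synapses. The fluorophore shows axonal volume, so you will count some thickenings that are hollow or hold only mitochondria, and miss synapses between swellings. False counts can reach a third or more, and missed sites perhaps a quarter, although either error may be small. Neither a size threshold nor a second scorer reliably removes them.

The evidence is limited and differs between labs, and nobody has established whether pathway or method is the reason. Check your own axons with electron microscopy (EM).

1. Count the swellings, N, over axon length L. Call N / L the raw varicosity density.
2. Image axons together with labelled blood vessels, then collect volume EM of the same tissue, at least 40–50 µm on each side.
3. Align the datasets with an affine fit to vessel branch points.
4. Trace the EM axons passing through a 5 µm box at your axon's predicted location. Reject any that wander more than 5 µm from its course. One usually survives after about 40 µm, though parallel bundles will probably take longer.
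5. Verify the match against independently marked swellings, and use these as landmarks for neighbouring axons. Look for mistakes in your optical tracings too.
6. Inspect every optically marked swelling for synaptic specializations. The fraction that have them is p.
7. Search the shafts as well. The fraction of all presynaptic sites that you detected optically is s.
8. Calculate bouton density as p × N / (s × L). Carry through the uncertainty in both fractions, and resample axons or animals for sampling error.

If EM is out of reach, report the raw density with a labelled sensitivity range, stating your assumed limits for p and s. Pair the lowest p with the highest s, and then the reverse. Do not presume that the errors cancel, or that a calibration survives a change of pathway, fixation or scoring rules.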